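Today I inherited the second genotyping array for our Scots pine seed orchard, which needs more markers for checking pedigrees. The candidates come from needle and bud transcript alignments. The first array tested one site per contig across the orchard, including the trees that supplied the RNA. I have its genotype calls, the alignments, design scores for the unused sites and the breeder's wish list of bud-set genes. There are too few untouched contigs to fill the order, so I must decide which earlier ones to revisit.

My first thought was to give every unproductive contig an equal second chance, but the reason it was unproductive matters. If the assay failed, an oligo probably crossed a splice junction or covered a variant, and I can move elsewhere. If it worked and the trees were all the same homozygote, the supporting reads are suspect, and my next candidate may depend on those very reads. Sorting by design score would miss that.

I will start by assigning the old results to four classes: failed, monomorphic, polymorphic and probably paralogous. Observed heterozygosity over roughly 0.9 will put a locus in the last class.

Untouched and failed contigs will share first priority, with new oligos placed clear of the failed ones. Monomorphic contigs go last, even with excellent scores. Where one is indispensable, I will budget half as many assays again per marker.

Within each class I want three or more minor-allele reads, ideally from different trees. This is an unproven precaution that will enrich for common alleles, which suits pedigree checks. The breeder's genes get no exemption.

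For the forecast, I will calculate Y, the first array's assay success multiplied by the polymorphic share of its working assays. With U assays on comparable untouched contigs, F on failed ones and M on monomorphic ones, I expect about Y × (U + F + 2M/3) markers.

That two-thirds is a rough figure with little evidence behind it, and I cannot assume it transfers exactly to pine. Our screen was broad and included the discovery trees, so poor sampling is unlikely to explain the invariant sites. Dense polymorphism or short exons could still make failures repeat more than I expect. After the run, I will work out success and polymorphism separately for each class, attach binomial confidence intervals and adjust the priorities for the next order.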